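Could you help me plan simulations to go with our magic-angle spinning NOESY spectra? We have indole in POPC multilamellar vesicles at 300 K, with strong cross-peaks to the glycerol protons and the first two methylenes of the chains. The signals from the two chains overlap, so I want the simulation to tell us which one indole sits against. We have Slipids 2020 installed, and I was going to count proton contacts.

A quick contact count could report a chain preference that belongs to the force field. Slipids 2020 describes glycerol order better than the original release, but it distorts the start of sn-1 and brings both esters to one depth. Your cross-peaks come from that very region, and area per lipid will not reveal the fault.

First, simulate POPC without indole under each release, keeping the settings identical and both cutoffs at 1.4 nm.

Second, obtain S = ⟨3cos²θ − 1⟩/2 for every C–H bond, with θ measured from the membrane normal. Average the absolute errors against NMR order parameters separately for headgroup plus glycerol, sn-1 and sn-2. On sn-1 C2 and C3, a gap above 0.02 between partner hydrogens is a warning.

Third, confirm that the sn-1 ester is nearer the midplane than sn-2 by more than the block-averaged uncertainty.

Plan on using the original, while describing its glycerol contacts as uncertain. The expected stagger is a structural inference, and its effect on indole is unknown, so count contacts under both releases before assigning a chain.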